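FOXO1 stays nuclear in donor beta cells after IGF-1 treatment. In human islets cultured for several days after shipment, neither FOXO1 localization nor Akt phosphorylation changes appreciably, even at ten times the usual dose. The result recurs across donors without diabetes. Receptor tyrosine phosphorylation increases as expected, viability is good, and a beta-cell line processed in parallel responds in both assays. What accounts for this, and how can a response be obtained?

The likeliest explanation is chronic mTORC1/S6K1 feedback on IRS proteins, which uncouples the receptor from Akt, so extra IGF-1 doesn't help. Isolation, shipping and culture may induce this even in islets from nondiabetic donors. Nuclear FOXO1 fits with low Akt activity. Both the resistance and its rescue vary between labs, so confirm them in your islets.

1. Damp mTOR while stimulating. Give 100 ng/mL IGF-1 with the insulin sensitizer MSDC-0160 (pilot 10, 20 and 50 µM) for 90 minutes in CMRL with 10% serum and about 5 mM glucose. Include vehicle and each agent alone. Look for Akt Thr308 and Ser473 phosphorylation to rise and phospho-S6 to fall, then check FOXO1. Blot IRS-1 and IRS-2 alongside. Rapamycin at 20 to 50 nM for two to four hours is an alternative, but it reverses poorly and longer exposure can impair Ser473 phosphorylation.
2. Try a washout in parallel, since nutrients, serum and accumulated insulin can sustain the feedback. Rest islets at low density overnight in 5.5 mM glucose with 0.5% BSA and no serum or added insulin, then for two hours in fresh medium with 3 mM glucose. Add 10 to 15 nM IGF-1, reading Akt at 10 minutes and FOXO1 at 30 to 60.
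3. Consider JNK, through which isolation and shipping stress can also inhibit IRS and keep FOXO1 nuclear. If phospho-JNK is high, use small, handpicked islets and test a JNK inhibitor.

Include a brief pervanadate treatment, which bypasses the need for normal receptor signaling. An Akt response suggests the downstream machinery is intact, while none points toward PI3K, Akt or excess phosphatase activity.

If nothing restores the response, compare islets a day after arrival, or reaggregate them to improve access. Constitutively active Akt can establish whether FOXO1 export still works.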